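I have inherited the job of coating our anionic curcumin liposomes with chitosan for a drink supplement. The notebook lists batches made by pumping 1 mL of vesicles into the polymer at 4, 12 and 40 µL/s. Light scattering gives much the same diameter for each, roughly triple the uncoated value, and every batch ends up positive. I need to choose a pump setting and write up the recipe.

Even the quickest feed lasted 25 seconds, so these batches could all be equally clumped. The first vesicles probably turn positive and then catch negative ones still arriving. Before calling the setting irrelevant, I'll deliver 1 mL in four seconds, and also in one quick shot, into excess chitosan stirred at 1000 rpm. I'll replicate both beside a slow control and keep whichever reproducibly gives the lowest size and polydispersity. If clumps remain, I'll try both less and more chitosan, since a shortage causes aggregation but extra can also enlarge particles.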